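A T cell can kill a tumour cell without measurably multiplying, possibly because tumours give too little of the extra stimulation that division requires. Screens that select receptors only by multiplication against tumour cells therefore discard useful killers.

Similarly, a drug can deplete the parasite Theileria inside white blood cells while those cells keep growing, perhaps sustained by the surviving parasites. Screening on host growth misses that drug. Each test watches a consequence that real activity need not have.

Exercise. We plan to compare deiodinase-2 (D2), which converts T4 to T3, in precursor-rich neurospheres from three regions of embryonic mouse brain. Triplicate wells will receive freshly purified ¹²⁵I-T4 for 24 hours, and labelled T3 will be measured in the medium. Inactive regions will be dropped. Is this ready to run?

Solution. Detection depends on events after the reaction, so true positives can drop out unseen. T3 production corresponds to killing or parasite loss, and its release to the change in growth. An active region could be discarded.

Day-20 cerebral organoids, also rich in precursors, have working D2 but release no detectable T3, possibly through retention. For neurospheres this is only a suspicion, so first pilot sonicates alongside the medium assay. Incubate 50–100 µg protein with tracer, 1–2 nM T4 and 20 mM dithiothreitol for 1–3 hours at 37°C. Include 10 nM unlabelled T3 to compete for deiodinase-3, which degrades the product. Extract the entire reaction in methanol, chromatograph it, and keep any region making T3 above tissue-free blanks.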